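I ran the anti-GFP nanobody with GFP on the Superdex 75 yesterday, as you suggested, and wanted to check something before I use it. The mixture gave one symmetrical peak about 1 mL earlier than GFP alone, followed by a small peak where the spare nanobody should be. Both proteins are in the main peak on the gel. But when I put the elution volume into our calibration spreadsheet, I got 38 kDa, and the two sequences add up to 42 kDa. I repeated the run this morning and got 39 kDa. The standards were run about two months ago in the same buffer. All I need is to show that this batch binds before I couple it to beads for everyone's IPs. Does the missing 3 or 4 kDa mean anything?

No, the missing 3 or 4 kDa means nothing, and your batch binds. You have a reproducible, symmetrical peak ahead of GFP alone, both proteins in it on the gel, and the spare nanobody running separately, just as expected for a tight 1:1 complex.

Gel filtration measures hydrodynamic size, so masses read from globular standards are only good to about 10 to 20%, even with a fresh calibration. Yours are within 10%, and a compact complex can easily read a little low. There's no need to recalibrate or run it again.

Go ahead and couple it. Assuming you're using NHS-activated agarose, I'd do the following:

1. Exchange the nanobody into PBS or 0.1 M sodium bicarbonate with 0.5 M NaCl at pH 8.3. Tris and glycine compete for the resin, and leftover imidazole should go too.
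2. Wash the resin as directed, usually with ice-cold 1 mM HCl, and immediately add about 1 mg of nanobody per mL of settled beads. Rotate for 2 hours at room temperature or overnight at 4 °C.
3. Compare the input and unbound material on a gel to confirm coupling. Released NHS absorbs at 280 nm, so a direct absorbance reading can make a good coupling look like a failure.
4. Block with 0.1 M Tris or 0.5 M ethanolamine at about pH 8.3 for at least 2 hours, then wash with three alternating rounds of pH 4 acetate and pH 8 Tris, each containing 0.5 M NaCl.
5. Store as a 50% slurry in PBS with 0.02% azide at 4 °C, and don't freeze it.

Before handing the beads out, mix 10 µL with a few micrograms of your GFP and wash them. They should glow green under blue light, confirming that the nanobody survived coupling. Around 10 to 20 µL of slurry per IP is a sensible starting amount for everyone.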